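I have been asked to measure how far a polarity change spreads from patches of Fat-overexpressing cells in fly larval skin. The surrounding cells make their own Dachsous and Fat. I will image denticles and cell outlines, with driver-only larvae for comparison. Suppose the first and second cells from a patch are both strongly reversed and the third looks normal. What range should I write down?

I would distrust the farthest altered cell if this were mutant skin with a faint shift two cells out. Such shifts turn up even without the binding partner, and have to beat a partner-lacking control before they count.

My responding cells have both proteins, though, and in normal skin polarity changes can travel past the first neighbour. I would also be looking at strong reversals running from the source without a gap, which weak background shifts cannot explain. I will count to the farthest reversed cell as usual and write down two cells.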